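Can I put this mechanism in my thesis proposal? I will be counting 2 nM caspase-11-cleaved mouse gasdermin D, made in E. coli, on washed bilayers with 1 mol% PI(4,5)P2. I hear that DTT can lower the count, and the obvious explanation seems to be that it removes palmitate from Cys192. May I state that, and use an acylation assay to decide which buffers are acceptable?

**Best answer:** No to both. In your system, 1 mM DTT does thin out the spots, but the cause is unresolved. Protein purified in DTT still tests as acylated, and C192A reaches normal density, so palmitate removal is a poor basis for choosing buffers. Write that the density drop varies across labs, and check it directly by imaging one cleaved batch with and without 30 minutes in 1 mM DTT at matched pH. Count spots per area before sizing them. Leave the mechanism open, and propose reductant-free dilution and incubation.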